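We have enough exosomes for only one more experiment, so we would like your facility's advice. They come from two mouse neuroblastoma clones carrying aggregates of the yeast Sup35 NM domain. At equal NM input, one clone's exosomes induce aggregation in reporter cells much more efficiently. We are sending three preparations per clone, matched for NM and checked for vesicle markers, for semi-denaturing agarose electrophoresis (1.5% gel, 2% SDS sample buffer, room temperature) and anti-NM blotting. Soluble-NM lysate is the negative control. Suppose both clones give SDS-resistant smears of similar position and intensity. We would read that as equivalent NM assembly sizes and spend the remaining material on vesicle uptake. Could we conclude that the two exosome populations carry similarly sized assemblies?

I need matching smears to imply matching assemblies inside the vesicles. That requires the signal to be aggregated NM, the gel to distinguish sizes, and those sizes to survive sample preparation.

The soluble-NM control deals with monomer masquerading as a smear. Matched input and three preparations per clone make a loading accident unlikely. A 1.5% gel is coarse, but it should show a substantial shift in polymer length within its resolving range.

I am less comfortable with the sample buffer. Room-temperature 2% SDS preserves the amyloid core, but it dissolves membranes, strips associated proteins and breaks many contacts between fibrils. What migrates is the SDS-resistant polymer, which may be only one piece of the original assembly. One clone could package short fibrils individually while the other bundles equally short fibrils into large clumps, and I would expect both to give the same smear.

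Would that difference matter here? At equal NM mass, dispersed fibrils provide many more independent seeding particles than a few clumps do. That could explain the induction difference with identical vesicle uptake. Neither vesicle markers nor replication would expose it, since every sample loses the same information in SDS.

So matching smears would support similar SDS-resistant polymer sizes, but I could not conclude that the intact assemblies are similar, and moving to uptake would risk spending the last material with size still unresolved.

I would use the one remaining experiment for velocity sedimentation instead. The six preparations should be opened with mild non-ionic detergent, without SDS or sonication, and run on identical gradients, with anti-NM blotting of every fraction and the pellet. Because fractionation dilutes the signal, I would first establish the spin and detection limit on expendable cell lysates, including the soluble-NM control, before committing the exosomes.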